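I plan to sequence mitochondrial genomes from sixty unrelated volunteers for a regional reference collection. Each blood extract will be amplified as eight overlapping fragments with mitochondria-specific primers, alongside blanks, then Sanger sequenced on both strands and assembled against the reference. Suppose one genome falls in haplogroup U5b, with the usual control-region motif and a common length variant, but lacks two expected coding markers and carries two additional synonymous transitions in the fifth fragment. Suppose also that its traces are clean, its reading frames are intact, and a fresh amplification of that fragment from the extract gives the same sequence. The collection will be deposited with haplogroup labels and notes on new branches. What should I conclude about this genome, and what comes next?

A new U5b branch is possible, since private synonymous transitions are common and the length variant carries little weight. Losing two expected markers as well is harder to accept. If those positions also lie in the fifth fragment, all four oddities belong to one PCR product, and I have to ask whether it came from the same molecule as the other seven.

If the two parts have different origins, the mismatch alone cannot tell me which is the intruder. I suspected fragment five because it is outnumbered, yet it is the only part confirmed by going back to the extract. What would I see if the other seven had been mixed up with someone else's? I would see a clean U5b sequence, interrupted by one reproducible fragment that lacks U5b markers and carries variants of its own lineage. That matches the observations without requiring any reversions, although it does not prove a swap.

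I will therefore withhold this genome and amplify all eight fragments afresh from the original extract, since rereading stored products would preserve any mix-up. I will classify each fragment separately. If the seven change to match the lineage of fragment five, I will replace the assembly and its haplogroup. If everything reproduces and fits one lineage, I can report private variants within U5b. If two lineages persist, I will investigate contamination or a nuclear copy before depositing anything.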